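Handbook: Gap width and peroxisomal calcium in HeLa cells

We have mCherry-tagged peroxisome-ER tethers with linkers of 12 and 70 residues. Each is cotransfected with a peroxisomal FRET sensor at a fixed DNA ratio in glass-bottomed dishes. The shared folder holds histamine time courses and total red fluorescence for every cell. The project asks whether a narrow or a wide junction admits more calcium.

These traces arise from native contacts plus whatever synthetic tether reaches peroxisomes, wherever those peroxisomes end up. Linkers can affect both delivery and location, so fixed DNA ratios do not isolate width.

1. Transfect ACBD5 or control siRNA at minus 72 hours. At minus 24 hours, add sensor with each tether or a non-bridging control. Demanding rescue can expose differences that native tethering conceals.
2. Check the immunoblot and prestimulus motility to establish detachment.
3. Measure the peroxisomal fraction of mCherry and distance from the nucleus. Match cells on peroxisomal mCherry, because total fluorescence includes stray protein.
4. Apply 100 µM histamine in calcium-free buffer, then 1 mM calcium after recovery. Depletion should mainly weaken the first response.
5. Log baseline, peak and rise, with cytosolic counterparts, because tethers can lower resting ratios.
6. Assess the tether-depletion interaction across independent transfections, then again at matched targeting and position. Pilot first, as evidence is slim and no optimal gap is established.
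7. Write "construct effect" unless electron microscopy confirms different widths with localization, contact extent and cytosolic responses comparable.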